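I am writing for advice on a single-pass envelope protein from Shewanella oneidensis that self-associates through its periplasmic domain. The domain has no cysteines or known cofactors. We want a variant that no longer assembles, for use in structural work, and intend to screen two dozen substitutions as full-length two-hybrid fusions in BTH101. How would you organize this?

Full-length fusions can remain strongly positive for mutants whose domains lose signal on their own. E. coli MreC behaves this way, and a small comparison can show whether your protein does too.

Take wild type and a handful of probable interface substitutions. Alongside your planned fusions, make T18 and T25 pairs lacking the anchor and any export signal, mutating both partners. Spot both sets, plus empty vectors, on selective X-gal and IPTG plates overnight at 30°C.

Provided wild type works in both, any mutants that fail only in the cytoplasm are your cue to screen all two dozen there. Matching failures favor your original design. No failures means you should try additional substitutions, while a negative wild-type domain sends you to full-length crosslinking.

Degraded or misfolded variants could also look negative and would be useless for structural work. Check for degradation by immunoblot. Then engineer one interface cysteine into an otherwise cysteine-free full-length protein, confirm that phenotypes persist, and crosslink with bismaleimidoethane. Poor crosslinking can signify a shape change as well as dissociation, so purify those candidates and measure their oligomeric state.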